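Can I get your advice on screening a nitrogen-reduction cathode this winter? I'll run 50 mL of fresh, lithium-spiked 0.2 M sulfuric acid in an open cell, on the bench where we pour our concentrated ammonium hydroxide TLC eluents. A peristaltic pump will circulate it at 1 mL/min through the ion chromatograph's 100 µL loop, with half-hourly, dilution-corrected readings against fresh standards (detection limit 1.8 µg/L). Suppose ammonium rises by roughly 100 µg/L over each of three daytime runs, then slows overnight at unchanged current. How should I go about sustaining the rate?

Start with how much ammonium that is. A rise of 100 µg/L in 50 mL is 5 µg, or about 0.3 µmol. It is far above your detection limit, so the rise is measurable, but the chromatograph cannot tell you where the nitrogen came from.

Could the room supply that much? Sulfuric acid traps essentially all the ammonia that reaches its surface, and your cell is open beside a strong source. Concentrated ammonium hydroxide is about 15 M, so your entire signal equals the ammonia in roughly 0.02 µL of it. Even at an illustrative 0.1 ppm, which you would be unlikely to smell, roughly 70 litres of air contains enough. Pouring eluents releases far more than 5 µg, and the acid has hours to collect it.

The timing points the same way. Ammonium accumulates while people are working and slows when the pouring stops, although the current is unchanged. A cathode can lose selectivity, but a slowdown that follows the working day fits airborne uptake better. Three similar runs share the same exposure, and neither fresh standards nor the lithium spike corrects for ammonia entering the cell.

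Move to a room where ammonia isn't handled, use fresh acid and cleaned tubing, and close the cell, with feed gas scrubbed of ammonia and nitrogen oxides and an acid trap on the outlet. Compare nitrogen under current with argon under current and nitrogen at open circuit over the same hours. A dish of the same acid left on the old bench will probably gain ammonium with no electrode at all. If a nitrogen-dependent excess survives, confirm it quantitatively with purified ¹⁵N₂.

Don't try to sustain this rate, because it is most likely your TLC ammonia dissolving in the acid. Seal and move the cell, then find out whether the cathode makes any.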